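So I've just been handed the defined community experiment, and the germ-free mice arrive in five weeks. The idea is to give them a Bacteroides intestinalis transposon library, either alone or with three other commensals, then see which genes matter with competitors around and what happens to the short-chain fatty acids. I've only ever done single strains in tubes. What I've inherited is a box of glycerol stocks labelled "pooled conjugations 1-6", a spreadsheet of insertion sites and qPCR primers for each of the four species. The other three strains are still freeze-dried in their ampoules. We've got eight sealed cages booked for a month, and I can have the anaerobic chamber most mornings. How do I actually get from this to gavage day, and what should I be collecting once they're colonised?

Revive the ampoules now, confirm identities by 16S sequencing, and freeze stocks. In weeks two and three, check library stocks for contaminants, including surviving E. coli conjugation donor, by plating aerobically with and without diaminopimelic acid, which some donors need. If present, reselect with gentamicin, which Bacteroides tolerates. Combine clean stocks by insertion diversity, aliquot and sequence against the spreadsheet. Test primers against all four species. In week four, rehearse the inoculum, recheck purity and calibrate OD against CFU.

Allocate four cages per arm, treating cages as replicates. Gavage 200 µl containing 10⁸ library CFU, alone or with 10⁸ of each competitor, transported anaerobically. Freeze inoculum pellets, your essential fitness baseline.

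Collect faeces beforehand and on days 1, 3, 7, 14 and 21 for qPCR and insertion sequencing. Day 1 reveals bottlenecks. Add a donor-specific qPCR, since carryover could alter fermentation unseen by your primers. Finally, snap-freeze weighed caecal contents, split for DNA and short-chain fatty acids, keeping tubes tightly capped because these are volatile.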